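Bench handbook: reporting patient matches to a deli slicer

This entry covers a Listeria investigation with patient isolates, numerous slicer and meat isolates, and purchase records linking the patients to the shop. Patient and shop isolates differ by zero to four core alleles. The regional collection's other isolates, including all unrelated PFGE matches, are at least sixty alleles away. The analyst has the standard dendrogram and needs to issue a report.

1. Compare the nearest outsider's distance with the outbreak's spread. Cutoffs and UPGMA can mislead when unrelated isolates are about as close as members are to each other. Sixty against four leaves a wide gap.
2. Keep the usual seven-allele cutoff and standard dendrogram, because another tree algorithm is unlikely to change this grouping.
3. Report the patients as outbreak members, with distances, purchase records and the routine whole-genome confirmation, so that readers can see both the genetic and the exposure evidence.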